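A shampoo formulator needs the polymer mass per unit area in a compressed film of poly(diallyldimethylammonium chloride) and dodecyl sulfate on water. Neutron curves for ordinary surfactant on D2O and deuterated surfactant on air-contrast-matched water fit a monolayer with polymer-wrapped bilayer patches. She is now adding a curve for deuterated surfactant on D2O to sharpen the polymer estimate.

**1. What is the usual approach, and what is its flaw?**

One structure is normally fitted to every curve. However, patch coverage may change with isotopic composition, even when two contrasts agree. If the new film lacks patches, the fit may shrink the monolayer-bound polymer to compensate, corrupting her mass estimate.

**2. How should she obtain the mass?**

She should share the monolayer, its bound polymer and all thicknesses. She should then simulate and fit the volume fractions of the bilayer and its underlying polymer for each contrast, starting both at zero for the new curve. Separate values are justified only if they clearly beat the shared fit. For each composition, mass per area is polymer density times Σφd, with polymer volume fraction φ and layer thickness d.

**3. What would a fitted zero mean?**

It would mean that no extended structures were resolved, since this contrast sees patches mainly through their polymer. Isotope effects are uncertain for her mixture, so she should repeat films and run ellipsometry on each composition before quoting one mass.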